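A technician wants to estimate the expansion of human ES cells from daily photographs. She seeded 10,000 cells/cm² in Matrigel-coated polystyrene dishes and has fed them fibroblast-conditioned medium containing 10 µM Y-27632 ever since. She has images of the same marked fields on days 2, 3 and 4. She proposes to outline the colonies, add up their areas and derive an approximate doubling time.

The dishes are coated with Matrigel, on which colonies persist in conditioned medium at 10 µM Y-27632. Outlining colonies would fail on untreated polystyrene, where the same medium, dose and sparse seeding give attached, separate cells as ROCK inhibition weakens their myosin II-dependent junctions. On Matrigel, loosening takes a higher dose, around 20 µM. She can go ahead with her measurement.

If a field contains N cells with mean footprint a, its summed colony area is A = Na. During exponential growth with doubling time T, the number of cells is N(t) = N(0) × 2^(t/T). Provided that the footprint stays roughly constant, it follows that:

log₂ A(t) = log₂ A(0) + t/T.

She should sum the colony areas in each field, plot the base-two logarithm against time in hours and fit a straight line. The reciprocal of its slope estimates T. Summing also handles colonies that merge between photographs. As with any estimate based on area, counting nuclei in a few colonies will show whether packing has changed.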